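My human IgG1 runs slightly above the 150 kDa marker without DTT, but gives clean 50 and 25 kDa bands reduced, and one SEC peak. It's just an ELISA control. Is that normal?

Yes, that's normal, and I'd go ahead and use it. Intact IgG1 often runs a little above the 150 kDa marker. With its disulfides intact, it doesn't unfold or bind SDS like the linear proteins used to calibrate a gel, and its Fc glycans slow it slightly too. Prestained markers are also only approximate in that range, so the apparent size shifts with the ladder and gel system.

Your other results are the more informative ones. Clean 50 and 25 kDa bands show that both chains are the expected size, and a single SEC peak at the usual IgG position argues against significant aggregation or fragmentation. A covalent dimer would be around 300 kDa, far above what you're seeing.

It needs no further purification, so I'd just set it up as a consistent control:

1. Measure the concentration by A280, taking an absorbance of 1.4 as 1 mg/mL in a 1 cm path.

2. Run a dilution series on the first plate. For a positive control, threefold steps down from about 1 µg/mL are a reasonable start. For an isotype control, match the concentration of your test antibody.

3. Freeze small aliquots at minus 80 °C, ideally at 0.5 mg/mL or more, and keep a working tube at 4 °C for a few weeks. Make dilutions fresh in buffer containing BSA, since dilute antibody sticks to plastic.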